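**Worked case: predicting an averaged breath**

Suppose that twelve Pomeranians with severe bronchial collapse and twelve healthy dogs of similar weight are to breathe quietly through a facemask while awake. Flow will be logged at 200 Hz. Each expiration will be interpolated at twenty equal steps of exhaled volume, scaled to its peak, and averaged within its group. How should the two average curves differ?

The interpolation swaps a clock for a running total. Whenever data are respaced in this way, each phase receives points according to how much it moves, and a lengthy phase that moves little all but disappears.

Such a phase is characteristic of severe collapse. The dog empties rapidly, probably by abdominal effort, and then exhales very slowly. If the slow part took three quarters of the time but carried, say, a tenth of the air, it would get only two of the twenty points. The averages may therefore look much alike, with no scoop in the affected group, and suggest wrongly that these dogs exhale normally.

The difference should be sought in the original time series, where the fast start and long tail are both visible. Plot remaining volume against time for five to ten steady breaths per dog. Calculate 100 times the area under this curve, divided by the product of tidal volume and expiratory time. Constant flow gives 50%. Expect a little under that in healthy dogs and around 20% in severe cases, whose flow-time plots should also show most of expiration spent below a quarter of peak flow.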